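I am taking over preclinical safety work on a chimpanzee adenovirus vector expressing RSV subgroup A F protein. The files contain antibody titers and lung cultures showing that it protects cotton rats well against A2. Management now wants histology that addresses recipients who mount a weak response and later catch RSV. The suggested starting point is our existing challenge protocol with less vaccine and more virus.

A quick report could declare weak responders safe when the infected rats were really nonresponders. With a potent vector, almost any seroconversion can protect the lung against the matched strain. Tenfold more A2 is unlikely to overcome that, and it tends to increase alveolitis in controls as well.

I therefore need two changes at once. I'll use RSV B Wash 18537 at the normal 10⁵ pfu, and I'll vaccinate near the seroconversion threshold so that cross-protection is incomplete. Challenge will follow vaccination by seven weeks, with lungs taken five days afterward.

For Ad26 prefusion F, the useful range is 2×10⁵ to 6×10⁵ particles, but that is thin support for another vector. My pilot will use two- to threefold dilutions to find where about three rats in four develop binding or neutralizing antibodies. Dividing my target count by the fraction both seropositive and infected gives the group size, before spares.

I'll assess those rats separately against formalin-inactivated vaccine, mock and prior-infection controls, and keep some fully dosed groups. None of this can rule out risk in infants.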